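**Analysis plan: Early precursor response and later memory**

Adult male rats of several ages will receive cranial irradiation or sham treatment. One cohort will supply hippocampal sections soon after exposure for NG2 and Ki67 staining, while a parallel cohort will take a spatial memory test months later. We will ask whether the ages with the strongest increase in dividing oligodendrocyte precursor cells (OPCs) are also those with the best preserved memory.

The customary first analysis would plot memory against the fold change in branched NG2+/Ki67+ cells. However, dividing microglia in adult male rats can show NG2 labeling, most are branched, and their rise after irradiation varies with age. If they form a larger share of the count after exposure, that predictor will overstate the OPC response, and if the excess differs by age, it will distort the relationship with memory.

We will therefore include Iba1 from the outset. A few sham and irradiated brains at each age will be scored first, with single-antibody controls and an NG2-primary omission. We define c as the proportion of NG2+/Ki67+ cells with Iba1+ cytoplasm surrounding the nucleus in confocal stacks sampled every 0.5 µm. Each age's corrected fold change equals its pooled value × (1 − c_irradiated)/(1 − c_sham).

Pooled counts will remain the predictor if c is negligible everywhere. Otherwise, provided that PDGFRα on additional sections marks the cells we keep and not those we remove, we will use Ki67+/NG2+/Iba1− counts and report dividing microglia as a separate variable.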